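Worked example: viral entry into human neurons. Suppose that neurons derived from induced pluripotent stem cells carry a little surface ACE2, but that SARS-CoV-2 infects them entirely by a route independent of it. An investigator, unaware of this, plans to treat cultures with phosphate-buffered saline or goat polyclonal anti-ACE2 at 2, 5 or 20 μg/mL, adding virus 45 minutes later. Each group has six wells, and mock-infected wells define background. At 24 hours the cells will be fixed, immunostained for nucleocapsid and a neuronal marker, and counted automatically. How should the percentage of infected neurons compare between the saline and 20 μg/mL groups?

If this experiment misled me, I imagine it would be through a drop in infection that I credited to ACE2 blockade. Saline and mock wells could not reveal whether goat antibody had simply interfered with the virus, so I need to ask how plausible that is.

The top dose is roughly 130 nM IgG, an ordinary blocking concentration and a small amount of protein beside that in typical neuronal medium. To lower infection noticeably, it would have to occupy many spikes or obstruct the actual entry route. Antibody raised against ACE2 has no particular reason to bind spike, and weak nonspecific sticking is unlikely to neutralize at this concentration. Matched goat IgG would help interpret an unexpected drop, but its absence gives me no reason to predict one.

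Could coating ACE2 obstruct the other route indirectly? With so little ACE2 on the surface, I would expect it to cover or internalize too little membrane to matter.

I therefore expect about the same percentage of infected neurons with saline and 20 μg/mL antibody, with no dose trend at 2 or 5 μg/mL. The antibody can occupy ACE2, but the virus does not need it.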